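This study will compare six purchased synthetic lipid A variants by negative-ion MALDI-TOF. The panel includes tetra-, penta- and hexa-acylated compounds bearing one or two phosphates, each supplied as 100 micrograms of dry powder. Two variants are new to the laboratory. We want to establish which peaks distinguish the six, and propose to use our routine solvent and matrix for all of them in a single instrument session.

Prepare all six variants in the routine way, dissolving and spotting them directly.

An unfamiliar sample needs extra work when its lipid A must first be cut from bacterial LPS. There, mild acid treatment that succeeds with several strains can leave another uncleaved, which justifies a small trial and a silver-stained gel before the main sample is used. These synthetic compounds are already free lipid A. They have no polysaccharide to remove and no ladder to follow, and heating them in acid would only risk stripping off groups that distinguish them.

The analysis will proceed as follows.

1. Calculate the expected mass of each deprotonated molecule from the supplier's formula, allowing for the salt form in which it is sold.
2. Dissolve each powder in the routine chloroform and methanol mixture, following the supplier's solubility guidance. Use glass vials and bring all stocks to the same molar concentration.
3. Combine each stock with the usual matrix at a fixed ratio and deposit three spots. Include a blank containing only solvent and matrix.
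4. Calibrate across the expected mass range, then acquire negative-ion spectra with common settings. Keep the laser energy close to the threshold for a good signal to limit fragmentation.
5. Match the observed ions to the calculated masses. Variants differing by one phosphate should lie about 80 Da apart, while acyl differences depend on the chain involved.
6. Record peaks that appear in all replicate spots and are absent from the blank. Note fragments that overlap another variant's molecular ion, and avoid reading peak heights as relative amounts, since the variants can ionize with different efficiencies.

The two new variants will go on the same plate as the other four, with no hydrolysis or preliminary gel.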